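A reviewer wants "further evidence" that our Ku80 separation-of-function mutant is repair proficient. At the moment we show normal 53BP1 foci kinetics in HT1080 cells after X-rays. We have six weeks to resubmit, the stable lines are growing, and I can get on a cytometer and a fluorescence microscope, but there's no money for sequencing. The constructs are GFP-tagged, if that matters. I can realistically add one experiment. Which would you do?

I'd do clonogenic survival after X-rays, because it tests function independently of foci, is sensitive to Ku defects and is unaffected by GFP. γH2AX would add little: it shares a pathway with 53BP1, and in some mutants both may clear while breaks persist.

Compare mutant, wild-type rescue and empty vector, with endogenous Ku80 depleted so it cannot mask a defect. Match GFP levels by cytometry and include a DNA-PK inhibitor as a sensitive control. Give 0, 1, 2, 4 and 6 Gy in triplicate, seeding 200 to 5,000 cells as dose rises, and stain after 10 to 12 days. Three staggered repeats should fit.

- If the reviewer doubts that the breaks are gone, substitute neutral comets before and 0, 2 and 24 hours after about 20 Gy, though these can miss small defects.
- If the reviewer specifically wants end joining, substitute a linearised mCherry plasmid assay with a spectrally separate transfection control.
- If Ku depletion prevents colony growth, score micronuclei after 2 Gy instead.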